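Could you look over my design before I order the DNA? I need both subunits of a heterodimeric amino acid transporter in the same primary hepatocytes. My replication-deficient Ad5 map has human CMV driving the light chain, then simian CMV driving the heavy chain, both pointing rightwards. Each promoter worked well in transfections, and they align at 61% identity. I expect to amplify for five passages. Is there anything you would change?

Yes, replace simian CMV with human EF1α and give the cassettes different polyadenylation signals. Even at 61% identity, the two CMV promoters can recombine, probably through short conserved stretches. Your light chain lies between them and could be nearly gone by passage three, with no warning from the titre. An unrelated promoter is worth some loss of expression.

Few constructs have been examined, so confirm yours by digesting passage-five viral DNA next to the plasmid. The light-chain fragment should keep its strength relative to backbone bands, and no new bands should appear.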